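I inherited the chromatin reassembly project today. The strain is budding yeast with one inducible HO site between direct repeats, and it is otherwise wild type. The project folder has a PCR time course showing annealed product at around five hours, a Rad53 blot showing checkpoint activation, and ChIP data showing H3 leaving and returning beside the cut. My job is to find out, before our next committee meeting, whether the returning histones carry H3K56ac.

I could repeat the time course with one more antibody, but I would expect a roughly flat ratio even if marked histones are arriving. ChIP sees deposition minus removal, and sirtuins, presumably Hst3 and Hst4, seem to strip this mark too fast for it to build up. The Rad53 shift is no reassurance, since I can't rely on checkpoint downregulation of Hst3 after one repairable break. I need to block removal myself.

I'll grow matched cultures with and without 25 mM nicotinamide, adding it at HO induction so that it precedes reassembly, and keeping it there to the end. I'll measure cutting and repair in both. After an uncut sample, I'll cluster my harvests around the appearance of product, because the signal fades even under inhibition and a late harvest could miss it.

Each chromatin preparation gets both an H3K56ac IP and a total H3 IP, assayed about 0.6 kb from the cut and at an uncut locus. I'll calculate R = (H3K56ac IP/input)/(H3 IP/input) and compare each time point with the starting value. The loci get separate plots, since nicotinamide can change acetylation everywhere. I'll also blot Rad53 in both cultures to see whether the drug alters the checkpoint.

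What would convince me is a passing rise at the treated break, with no clear rise untreated and nothing comparable at the control locus. I'll judge assembly itself from H3 loss and recovery. If the treated trace is flat too, I'll check drug activity on a bulk H3K56ac immunoblot, test the antibody on an rtt109 deletion, and ask whether local transcription is raising my baseline.

This expectation rests on little evidence, so peak height and timing must come from my own samples. My report should describe rapid deacetylation as an inference, because an inhibitor effect gives neither the rate nor the enzyme.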